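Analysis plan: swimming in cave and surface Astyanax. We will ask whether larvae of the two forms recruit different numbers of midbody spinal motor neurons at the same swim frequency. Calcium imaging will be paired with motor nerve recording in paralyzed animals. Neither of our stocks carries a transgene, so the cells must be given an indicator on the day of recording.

We will remove only the midbody skin under anesthesia, bathe the intact muscle for one hour in 50 µg/mL Calcium Green-1 AM, and wash. In 4–6-day-old zebrafish, such bathing makes delicate nerve exposure unnecessary: the stand-in dye Rhod-2 AM labels roughly 85% of nearby motor neurons, with about 5% of labeled cells off target. Because Astyanax may differ, we will first check Rhod-2 labeling against motor neurons backfilled in another color. If both forms label comparably well, we will leave the muscle intact and compare active cell counts at matched frequencies.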